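A spider sits for years in a jar of 95% ethanol at room temperature. You might write off its RNA, yet such specimens can yield thousands of coding sequences. Dehydration probably slows decay, and the software needs only overlapping scraps. Material that looks thoroughly ruined can still hold all that a measurement requires.

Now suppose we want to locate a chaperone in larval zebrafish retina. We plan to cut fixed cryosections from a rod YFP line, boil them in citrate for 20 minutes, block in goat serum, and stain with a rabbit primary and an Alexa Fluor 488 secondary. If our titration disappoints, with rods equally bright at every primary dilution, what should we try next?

Before you change the blocking serum, notice that we are counting on rough handling to have emptied a channel. Strong signals often outlast such handling. Our boil corresponds to the years on the shelf, and YFP to the RNA, although the chemistry is unrelated. The collector welcomes what remains. For us it shines in the antibody's channel, so we might discard a good antibody or report a chaperone that rods don't have.

You couldn't deduce which reporters persist, and the reason is unknown. But rod YFP and DsRed can survive a boil that quenches GFP, and lithium borohydride bleaching as well. All of that green could be YFP. Since laboratories get mixed results, your next experiment uses no antibody. Photograph sections before and after boiling at the staining exposure, alongside a boiled non-transgenic sibling. Unless the rods fade to background, repeat the titration in far-red, and require that signal to vanish when you omit the primary in the same line.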